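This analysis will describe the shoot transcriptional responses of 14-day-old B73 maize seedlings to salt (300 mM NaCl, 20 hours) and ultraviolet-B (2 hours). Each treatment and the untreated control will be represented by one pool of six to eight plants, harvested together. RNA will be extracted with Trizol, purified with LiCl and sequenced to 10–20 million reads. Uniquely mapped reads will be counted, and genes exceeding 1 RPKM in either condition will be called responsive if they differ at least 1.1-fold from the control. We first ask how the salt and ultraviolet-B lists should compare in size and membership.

Let's start with what an unaffected gene would do. At 1 RPKM, a 2 kb transcript in a library of 15 million reads gets about 30 reads. Counting noise alone then gives the ratio between two libraries a standard deviation of roughly 25%. Our cutoff is 10%, so about seven in ten such genes pass without responding to anything.

Do abundant genes rescue us? At 300 reads, counting noise in the ratio falls to about 8%, but we still have differences between pools and preparations, plausibly 10–20%. Pooling reduces plant variation, but we would need total noise below about 5% for this cutoff to exclude most unaffected genes. We should instead expect roughly half or more to pass.

Next, we compare both treatments with the same control. Any gene that happens to read low in that pool tends to look induced by both stresses, so even agreement in direction can be spurious. Twenty hours of severe salt may well change more genes than two hours of ultraviolet-B, but real responses are being added to lists that are already mostly full.

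So we should expect two huge lists of similar size, each holding roughly 60–85% of expressed genes, with salt perhaps somewhat longer. Most members will be shared, largely by chance: two independent lists each covering 75% of genes would already share three quarters of their members. Neither size nor overlap will tell us how alike the responses are. For an exploratory comparison, we should require at least twofold changes with adequate counts, and for dependable lists, sequence at least three independent pools per condition.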